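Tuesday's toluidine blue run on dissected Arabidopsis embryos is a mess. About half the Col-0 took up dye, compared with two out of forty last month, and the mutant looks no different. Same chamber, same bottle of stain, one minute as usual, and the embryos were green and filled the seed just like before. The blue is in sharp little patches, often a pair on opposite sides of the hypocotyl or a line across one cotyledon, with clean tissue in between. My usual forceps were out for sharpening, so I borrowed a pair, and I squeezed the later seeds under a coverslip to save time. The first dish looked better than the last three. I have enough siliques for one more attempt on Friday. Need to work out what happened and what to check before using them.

I almost certainly damaged the embryos while dissecting. Paired spots fit pinches from the borrowed forceps, and lines fit creasing under the coverslip, which would explain the worse later dishes. Tuesday says nothing about the mutant.

Before Friday, I'll get my forceps back or check the borrowed tips for burrs. On spare Col-0 of any similar batch, I'll compare ten embryos each released with a needle, handled with forceps and squeezed under a coverslip. Whichever method reproduces the patches is to blame.

On Friday, I'll slit the coats under liquid, ease the embryos out and transfer them by wide-bore pipette. I'll stain ten Col-0 first and continue only if they stay clear, then alternate genotypes and record sharp wounds separately. If they still mark, I'll let the remaining siliques ripen and stain etiolated seedlings. Seedlings can leak even when the embryo's barrier was sound, so I'd still need to confirm an embryonic defect on fresh siliques.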